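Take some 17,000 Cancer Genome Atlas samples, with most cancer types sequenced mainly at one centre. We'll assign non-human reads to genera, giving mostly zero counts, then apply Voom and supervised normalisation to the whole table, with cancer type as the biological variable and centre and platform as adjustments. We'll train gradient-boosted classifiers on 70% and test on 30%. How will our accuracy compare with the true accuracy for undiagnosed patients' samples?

Follow a genus with zero reads through your pipeline. Voom adds a pseudocount and divides by library size, so its zero becomes a value reflecting sequencing depth. Supervised normalisation then fits a model containing cancer type and subtracts the estimated technical effects while preserving the biological ones. Because centre and cancer type largely coincide, that separation is poorly determined, and former zeros can acquire values characteristic of a cancer type. Boosted trees need only small, consistent offsets, and you have many sparse genera to supply them.

Splitting afterwards gives no protection, since the test samples' diagnoses have already helped shape their features. An undiagnosed patient has no label to contribute, so cannot be processed the same way.

Real reads also carry centre-specific contaminants, which can stand in for cancer type in both partitions but will not follow the disease into another laboratory.

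Your accuracy will therefore probably be substantially higher than the true accuracy, and could look excellent with no microbial signal at all. Split first, fit preprocessing on training data alone, and transform test samples without their labels. Evaluate within centres and on an independent centre. To expose the artefact, check whether genera with zero raw counts throughout the cancers being compared still distinguish them after normalisation.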